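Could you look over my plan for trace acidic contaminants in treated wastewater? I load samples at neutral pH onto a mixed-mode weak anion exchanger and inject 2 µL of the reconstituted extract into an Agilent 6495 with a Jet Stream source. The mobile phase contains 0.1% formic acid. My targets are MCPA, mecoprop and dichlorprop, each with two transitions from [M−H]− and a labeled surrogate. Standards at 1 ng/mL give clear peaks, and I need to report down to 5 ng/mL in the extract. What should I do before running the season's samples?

Keep your formic acid mobile phase and go straight to validating it. The additive becomes a major loss when a panel contains sartans, most of which can give about ten times more [M+H]+ signal on a Jet Stream source with 1 mM ammonium fluoride. Your three targets are all phenoxy acid herbicides measured as negative ions. For that class, expect the additives to differ by only tens of percent. You already see clear peaks below your reporting level, so a difference that small would not justify redevelopment.

Work through the validation in this order.

1. Run a calibration series from below 1 ng/mL to above the highest concentration you expect. Establish the linear range, and plan to dilute any extract that exceeds it.
2. Inject replicates at 5 ng/mL to check precision, retention times and the ratio between transitions.
3. Find the concentration at which each herbicide's weaker transition has a signal-to-noise ratio of 10. Confirm in extract that it lies below your reporting level.
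4. Continue loading at neutral pH. Wash out neutrals and bases with methanol, then elute the acids with ammoniated methanol. Take a blank and a sample spiked before extraction through the procedure to check contamination and recovery.
5. Split a finished extract, spike one portion, and prepare a solvent standard at the added concentration. Calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. If suppression is strong, dilute or improve the cleanup, then recheck the limit.
6. Add the labeled surrogates to every sample before extraction, because wastewater varies and some suppression can survive cleanup.

Once those checks pass, run the season's samples with the mobile phase you have.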